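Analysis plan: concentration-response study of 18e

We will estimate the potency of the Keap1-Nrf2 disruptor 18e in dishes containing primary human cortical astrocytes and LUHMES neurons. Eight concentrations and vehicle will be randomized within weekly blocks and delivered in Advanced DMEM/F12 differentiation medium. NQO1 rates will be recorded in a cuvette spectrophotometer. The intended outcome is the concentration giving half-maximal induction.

We will qualify the medium before fitting curves. It elevates basal astrocyte NQO1, which vehicle normalization conceals, and 18e gives almost no induction in these co-cultures in it.

Astrocytes alone will receive 10 nM CDDO-Me or 0.1% DMSO for 30 hours in maintenance, differentiation and Neurobasal/B-27 media. We will tabulate dicoumarol-subtracted baseline rates per microgram alongside fold changes. If differentiation medium loses the response, we will try Neurobasal/B-27 ahead of supplement omissions or extra blocks. Its co-culture performance is unestablished, so a pilot confirming neuronal differentiation and induction will determine the final medium and block count.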